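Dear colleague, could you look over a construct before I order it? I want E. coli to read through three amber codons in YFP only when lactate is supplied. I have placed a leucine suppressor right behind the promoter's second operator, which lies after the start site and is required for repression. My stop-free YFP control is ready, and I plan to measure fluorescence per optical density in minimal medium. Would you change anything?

Your YFP readings will depend on transcripts becoming mature tRNA, and yours begin with operator RNA. That extension can inactivate the suppressor entirely, because RNase P cannot be relied upon to clear it.

Retain the operator, but add a self-cleaving hammerhead behind it. Its 5′ arm should complement the start of the tRNA, and its cut must fall exactly before the first tRNA base, with nothing intervening. Run your original alongside, both with and without lactate, since this fix has little precedent. I would not depend on a native leader, which is untested here.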